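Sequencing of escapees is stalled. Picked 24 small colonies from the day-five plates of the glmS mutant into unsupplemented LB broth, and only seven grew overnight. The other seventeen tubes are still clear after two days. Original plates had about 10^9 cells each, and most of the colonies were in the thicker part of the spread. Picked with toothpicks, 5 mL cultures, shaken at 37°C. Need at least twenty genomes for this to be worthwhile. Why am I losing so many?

Most of the seventeen probably aren't true escapees. With 10^9 cells on a plate, dying cells and carried-over supplement can provide enough amino sugar for a few survivors to form small colonies. Late appearance in the thick part of the spread fits that well, and the food supply disappears when you pick into broth.

Add N-acetylglucosamine (GlcNAc) to the clear tubes today, at your usual concentration or about 0.2%, to rescue anything still alive. Also restreak the original colonies on plain LB, on LB with 10% sucrose and 5 mM magnesium sulfate, and then on LB with GlcNAc, alongside the original mutant and one of your seven growers. Read them for five days, since that is how long they first took.

- Growth only with GlcNAc means they were cross-fed auxotrophs, which you can drop and exclude from your escape frequency.
- Single colonies on plain LB mean they are real but weak suppressors that struggle in shaken broth. Use a heavy inoculum in 1 mL, or scrape cells from a plate for DNA.
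- Growth on sucrose but not plain LB suggests weak-walled escapees that burst without osmotic support. This is uncertain for glmS, so check that the original mutant fails on that plate. If it does, count them as escapees and use that medium for selection, purification and DNA.
- No growth on any means the colonies were dead or too little was transferred. Pick as soon as they appear, and go onto agar first.

For the next round, grow 25 to 30 separate supplemented cultures from single colonies, wash twice, and spread each over several plates at about 10^8 cells per plate to reduce cross-feeding. At your current success rate, thirteen more isolates will take about 45 picks, so take 60 to 70, favouring larger colonies in thin areas. Purify each twice on the selective medium it came from and freeze it straight away.

Keep one confirmed escapee per culture, because colonies from the same culture may be siblings carrying the same mutation. That applies to your seven too, which are also worth checking by PCR for the glmS lesion to exclude contaminants. Sequence the starting mutant with them so that you can subtract its background variants.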